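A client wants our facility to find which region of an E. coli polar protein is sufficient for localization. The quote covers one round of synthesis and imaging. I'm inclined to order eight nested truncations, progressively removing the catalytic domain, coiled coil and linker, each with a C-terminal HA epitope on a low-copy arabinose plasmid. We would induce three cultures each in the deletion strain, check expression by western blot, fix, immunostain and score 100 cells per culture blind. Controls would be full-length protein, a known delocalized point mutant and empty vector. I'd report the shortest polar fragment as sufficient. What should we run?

Truncation mapping treats a fragment's position as evidence that it retains a targeting signal. That works when a broken protein would end up somewhere other than the destination, but in E. coli misfolded protein is excluded from the nucleoid and collects at the poles. Cutting through domains or exposing a coiled coil could therefore produce exactly the pattern I intend to score, and my shortest polar fragment might just be an aggregate. I cannot predict which constructs will do this, but among eight it seems a substantial risk.

My controls would not catch it. The western shows size and abundance without showing folding, the empty vector tests antibody background, and the point mutant only shows that one full-length variant can be diffuse. Blind scoring would count aggregates faithfully. A low-copy plasmid reduces the risk without removing it, and a pelleting assay would be ambiguous because real polar assemblies can sediment too.

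Other worries are smaller. HA is unlikely to drive clustering, and the full-length control will show whether tagging or fixation spoils localization. The deletion strain rules out recruitment by the native protein. Three cultures of 100 cells should easily separate polar from diffuse staining. With only one round quoted, what I need is a way to recognize aggregates in those same images.

I will order the eight truncations and existing controls, and co-stain every sample for the aggregate-binding chaperone IbpA in a second channel, with a heat-shocked aliquot to confirm that the stain works. I will report as sufficient the shortest tested fragment that reproduces the full-length pattern without extra IbpA at its foci. Any polar fragment that recruits IbpA will go to the client as unresolved.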